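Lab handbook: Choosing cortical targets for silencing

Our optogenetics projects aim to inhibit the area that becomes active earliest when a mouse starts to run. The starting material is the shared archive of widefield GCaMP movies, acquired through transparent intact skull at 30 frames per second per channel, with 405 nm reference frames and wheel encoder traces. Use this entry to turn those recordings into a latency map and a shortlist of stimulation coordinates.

1. Obtain matched GFP-only recordings before ranking anything. Blood absorption can create a fast rise and slow fall at running onset in this preparation, so the first area to cross threshold may reflect its vessels. Match expression, surgery, optics and running speed.

2. Give both sets the same correction and compute (F − F0)/F0, with F0 from quiet rest. Reference frames alone are insufficient, because 405 nm light interacts differently with blood and tissue.

3. Inspect corrected GFP in every area, both early and late. Reports of failed correction come from a single laboratory, so this check decides whether ours works.

4. Subtract the GFP time course from the GCaMP time course, and bootstrap by mouse and then by onset. Measure time to half-peak only where GCaMP clearly exceeds GFP. Treat close rankings as ties, since unequal brightness and background make the subtraction approximate.

5. Use glass windows for new animals where feasible. They largely remove the fast component that distorts latency, although the slow fall remains.

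6. Verify the leading area with electrodes or two-photon imaging of somata before committing a silencing cohort.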